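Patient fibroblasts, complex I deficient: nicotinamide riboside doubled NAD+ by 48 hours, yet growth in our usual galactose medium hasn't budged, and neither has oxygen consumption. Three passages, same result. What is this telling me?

Most likely, NAD+ supply isn't what limits these cells. Nicotinamide riboside enlarges the pool, but the defective complex I still has to reoxidise NADH, so respiration stays capped. Three consistent passages make that a credible negative, with two qualifications:

- Your galactose medium may hide a partial benefit. If untreated cells barely survive, pretreat in glucose for three days and try galactose with 0.5 to 1 mM glucose. If they grow almost like controls, there is little to rescue.
- Basal oxygen consumption at 48 hours could miss a slow gain in capacity. Treat for seven days, replacing the compound daily, and measure maximal uncoupled respiration per cell.

The most direct check is to permeabilise treated, untreated and healthy cells and compare ADP-stimulated respiration on pyruvate plus malate with that on succinate plus rotenone. If the first stays low and the second is normal, complex I remains the bottleneck. A persistently high lactate to pyruvate ratio in glucose medium would support that.

In that case, I'd stop adjusting the dose and express yeast NDI1, which bypasses complex I and shows whether your assays can detect rescue. For a cheaper test of redox limitation, try 1 mM alpha-ketobutyrate in pyruvate-free glucose medium. It regenerates NAD+ without repairing respiration, so judge it by growth.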